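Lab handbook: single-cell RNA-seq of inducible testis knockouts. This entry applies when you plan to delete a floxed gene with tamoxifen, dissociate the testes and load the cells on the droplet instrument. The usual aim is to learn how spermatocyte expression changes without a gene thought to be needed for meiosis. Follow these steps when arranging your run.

1. Do not assume that later is better. In adult Ddx4-CreERT2 Hnrnpa2b1 knockouts, deficient spermatocytes die by apoptosis. Six days after dosing, late pachytene cells are nearly absent and most remaining pachytene cells contain the protein.
2. Run that line on day 2, when most spermatocytes are depleted and still present.
3. For other lines, whose timing could differ, first stain knockout and tamoxifen-treated control sections on days 0, 2, 4 and 6. Count target cells and score protein loss by stage, since sequencing cannot recover lost cells.
4. Reserve the instrument for the earliest day with sufficient target cells, most lacking the protein.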